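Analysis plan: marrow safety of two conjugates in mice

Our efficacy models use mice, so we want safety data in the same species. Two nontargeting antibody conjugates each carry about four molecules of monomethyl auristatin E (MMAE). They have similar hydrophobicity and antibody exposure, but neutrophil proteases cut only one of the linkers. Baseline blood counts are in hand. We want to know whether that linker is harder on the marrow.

The primary analysis will compare neutrophils and reticulocytes between conjugates on day 22, before dosing, and day 29. Mice will receive vehicle or conjugate on days 1, 8, 15 and 22, with marrow histology on day 29 for confirmation.

All four doses will be given because cleavage-related injury seems to accumulate, whereas counts after one dose appear mainly to reflect hydrophobicity. Similar day 8 counts will therefore justify neither stopping nor escalating. The schedule rests on thin evidence from rats, so a pilot will check dose and timing in mice.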